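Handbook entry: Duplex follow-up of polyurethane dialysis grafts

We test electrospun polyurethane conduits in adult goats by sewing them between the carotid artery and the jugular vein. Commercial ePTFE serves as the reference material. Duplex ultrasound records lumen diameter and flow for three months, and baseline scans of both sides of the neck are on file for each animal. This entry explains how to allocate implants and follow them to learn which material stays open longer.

Most people would give each goat both materials, one per side. However, either can narrow its jugular within about four weeks, and obstructing both can cause fatal brain edema.

1. Implant one graft per goat, randomizing material and side, so a healthy jugular still drains the head.
2. Scan both veins weekly, because good graft flow can conceal narrowing.
3. Call the veterinarian promptly if both narrow, because the brain is at risk. Head swelling or neurological signs are emergencies.

Results differ between labs, so check this precaution against your own scans and necropsies.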